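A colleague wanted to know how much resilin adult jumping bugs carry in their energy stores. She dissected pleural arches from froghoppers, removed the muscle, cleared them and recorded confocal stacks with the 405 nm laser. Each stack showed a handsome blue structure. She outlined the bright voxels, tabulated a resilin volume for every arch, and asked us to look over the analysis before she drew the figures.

Thresholding the blue signal is almost everyone's first move, because resilin is famous for glowing blue. In these thick arches, though, chitinous cuticle glows blue at 405 nm too. Resilin itself is best excited near 320 nm and probably responds weakly to this laser. Her outlines therefore probably enclose both materials and overstate the resilin, by an unknown amount.

We advised her to give resilin its own signal. She should photograph freshly cleaned arches under wide-field ultraviolet, then leave them overnight in 0.01 mg/ml Acridine Orange in PBS with 1% Triton X-100. After confirming on one arch that the stain survives clearing, she should record the dye with 488 nm excitation and 520–580 nm emission. An unstained arch will show how much detector offset removes the cuticle's weaker glow in that channel. A second channel, excited at 405 nm and collected at 410–465 nm, records the cuticle.

She can then segment resilin from the dye and label the remaining blue material as cuticle. Because the dye is not chemically specific, the stained regions must agree with her ultraviolet photographs.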